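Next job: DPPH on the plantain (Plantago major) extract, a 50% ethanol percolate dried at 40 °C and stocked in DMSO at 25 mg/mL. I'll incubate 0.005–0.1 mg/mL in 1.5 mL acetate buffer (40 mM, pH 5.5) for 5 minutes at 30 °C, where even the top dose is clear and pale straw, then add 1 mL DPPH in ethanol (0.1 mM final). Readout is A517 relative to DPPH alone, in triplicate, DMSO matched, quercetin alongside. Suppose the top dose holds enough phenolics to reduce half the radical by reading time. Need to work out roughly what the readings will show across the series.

Your samples differ from the DPPH-only reference by containing extract, so any colour it contributes won't cancel. That colour would add absorbance, though, hiding some scavenging rather than imitating it. With 0.1 mM DPPH giving roughly 1.1 in a 1 cm cell, the extract would need to contribute about 0.1 to shift the result by ten percentage points. A clear, pale straw solution absorbs mainly in the violet and UV, and after dilution with the reagent I'd estimate 0.01–0.02 or less at 517 nm. Fresh haze is also unlikely, since adding ethanol moves the mixture towards the solvent that extracted this material.

The other thing to consider is DPPH solubility, since the final mixture is only 40% ethanol. That is near the range where the radical starts to aggregate, and this needn't cancel exactly as it is consumed. However, changing the picture would take substantial precipitation, which should show as a cloudy or drifting reference. With fresh mixtures read at a fixed time, I'd expect a minor effect. The buffer and DMSO, at most 0.4% before adding the reagent, are matched.

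You should therefore see a steady, dose-dependent fall in A517 that reflects real radical reduction. Taking the reference as 1.10 and the response as approximately proportional, rough readings are 1.07 at 0.005 mg/mL, 1.05 at 0.01, 0.96 at 0.025, 0.83 at 0.05 and 0.55–0.60 at 0.1. These correspond to about 2.5, 5, 12, 25 and 45–50% scavenging, with residual product and extract colour slightly raising the top reading. The middle doses may scavenge a little more if the curve bends, and the lowest will be hard to distinguish from the reference. The IC50 will lie around your top dose, 0.1 mg/mL in the preincubation or 0.06 mg/mL in the final 2.5 mL.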